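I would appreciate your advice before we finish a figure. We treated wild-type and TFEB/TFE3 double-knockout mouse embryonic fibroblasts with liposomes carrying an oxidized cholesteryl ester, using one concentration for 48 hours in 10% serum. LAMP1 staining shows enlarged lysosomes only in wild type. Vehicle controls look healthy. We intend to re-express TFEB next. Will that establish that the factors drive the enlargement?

An enlarged lysosome in this assay requires two events: the ester gets in, and the cell responds. Losing either produces your images. These knockouts can accumulate less dextran even in full medium and gain no detectable cholesterol from such liposomes. Re-expressing TFEB might therefore merely repair delivery. Reports of the deficit are inconsistent, so test your own pair.

Begin with a concentration and time series, including early harvests and higher knockout doses. Wash, assay total cholesterol per milligram of protein, and subtract matched vehicle values to obtain load. Alongside, run a brief dextran pulse and confirm that labeled ester reaches lysosomes.

Next, select concentrations giving both lines the same loads at the same duration, checking vehicle toxicity. Keep your original dose too. Repeat the staining, remeasure load, and fit area = genotype + load + genotype × load where loads overlap.

Separate curves support a downstream role, and a common curve favors delivery. No overlap leaves the matter unresolved and calls for another delivery route. Finally, check that the ester triggers nuclear entry and target gene expression in wild type.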